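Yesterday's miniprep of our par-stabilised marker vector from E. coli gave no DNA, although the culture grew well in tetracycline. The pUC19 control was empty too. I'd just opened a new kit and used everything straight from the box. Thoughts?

My bet is that the ethanol hasn't been added to the new kit's wash buffer. It usually comes as a concentrate, and without ethanol it washes the DNA off the column. The empty pUC19 prep points to the kit rather than your vector.

Add the volume of 96 to 100% ethanol stated on the bottle, mix and tick the lid. Add the RNase A to the resuspension buffer too, if it came separately. Then repeat pUC19 alongside your vector, using fresh cultures or saved pellets.

If the ethanol was already in, check these next:

- The SDS in the lysis buffer may have precipitated in the cold. Warm it at 37°C until clear, and check that the cell suspension turns translucent and viscous when you add it.
- The buffers may have been mixed up, or the columns may be faulty. Run pUC19 with a colleague's working kit, or precipitate some cleared lysate with 0.7 volumes of isopropanol. Plasmid in that pellet means it is being lost at the column stage.

Many par-stabilised vectors are low copy, so expect much less DNA than from pUC19. Use 5 to 10 ml of culture with doubled resuspension, lysis and neutralisation volumes, elute in 30 to 50 µl of buffer warmed to about 60°C, and check it on a gel.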